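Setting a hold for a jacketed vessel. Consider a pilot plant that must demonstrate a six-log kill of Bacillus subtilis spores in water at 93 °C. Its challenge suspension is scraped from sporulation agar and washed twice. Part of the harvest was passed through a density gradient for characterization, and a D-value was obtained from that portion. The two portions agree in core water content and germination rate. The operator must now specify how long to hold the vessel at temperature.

Measure the kill time on the twice-washed suspension that will actually enter the vessel. Purification lowers wet-heat resistance, most noticeably in plate-grown spores, and can do so without altering core water, calcium dipicolinate or germination. Borrowing the purified D-value therefore invites undertreatment. Purely as arithmetic, a true D-value 1.5 times the borrowed one would deliver four logs instead of six. That ratio is not a correction factor, and none is established.

1. Define the challenge by recording its growth format, washes, and any sonication, gradient or preheating.

2. Inspect it under the microscope for debris, clumps, vegetative cells and germinated spores. Pellet a suspension at an OD600 of 50 and estimate protein in the supernatant at 280 nm. Expect roughly 0.3–0.8 mg/mL when crude, 0.1–0.2 after repeated washes and under 0.01 after a gradient. These figures describe cleanliness but cannot supply a hold.

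3. If more than one purity will be used, divide at least two independent harvests into crude and purified portions, keeping counts, cold storage and preheating equal.

4. Heat samples in the process water at 93 °C, count survivors at intervals and plot log10(N/N0). Read the time at −6. Use six times D, with D = −1/slope, only if the plot is straight all the way there.

5. Take the time for the most resistant relevant preparation, then add the vessel's heating lag and an allowance for batch variation.

6. Challenge the coldest point with that preparation, using enough spores to detect a six-log fall. Repeat the measurement after any change in cleanup.

Support for the effect is limited to a few strains with little replication, mainly in dense aqueous suspensions at 90–93 °C, and it is not established at autoclave temperatures. Shielding by debris or protein remains unproven, and preheating may contribute. Breaking up clumps should not be assumed to make the preparations equivalent.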